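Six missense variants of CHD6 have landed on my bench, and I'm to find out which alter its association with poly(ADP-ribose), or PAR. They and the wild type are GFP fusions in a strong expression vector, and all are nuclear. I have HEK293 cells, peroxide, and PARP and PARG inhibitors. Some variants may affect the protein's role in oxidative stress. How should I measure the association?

The real choice is where the ligand comes from. If cells provide it while overproducing one of its regulators, each version of that regulator may set a different supply, and binding becomes tangled with production.

Wild-type CHD6 in excess suppresses peroxide-induced PAR even when PARG is blocked. In a co-immunoprecipitation, my reference could look negative, hiding variants that lose binding, while a variant that merely fails to suppress could look improved.

First I'll check total PAR for each fusion against GFP alone, after an hour in 5 µM PARG inhibitor with or without 1 mM peroxide. If any shows collapsed induction, the whole panel goes onto immobilized biotin-PAR. I'll lyse unstressed cells with both inhibitors, rotate 2 mg of extract with 5 µL of beads for two hours at 4°C, and blot for GFP, scoring eluate against input. Controls will be biotin-only beads, GFP alone and GFP-CHD4.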